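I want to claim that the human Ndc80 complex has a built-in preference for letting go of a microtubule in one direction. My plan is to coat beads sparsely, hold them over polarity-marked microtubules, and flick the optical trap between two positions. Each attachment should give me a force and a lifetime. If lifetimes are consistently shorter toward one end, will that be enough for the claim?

It would establish a preference under sudden loading, but my claim is broader. The non-cross-linked mouse dynein stalk fusion releases faster forward under trap jumps, yet shows no detectable asymmetry under slow ramps. Ndc80 may not share that discrepancy, but collecting more jumps cannot tell me.

So I need ramps on the same preparation. I'll park the trap and sweep the stage both ways at a nominal 5.6 pN/s, keeping only attachments that begin at zero force. Lines fitted to the final 200 ms before rupture will give the actual loading rate r(F). Above 0.5 pN, the unbinding rate is k(F) = r(F)p(F)/S(F), with p the rupture-force probability density and S the fraction still attached.

The deciding step is overlaying jump and ramp rates, direction by direction, where both have plenty of events. Without that overlap, the question stays open. Agreement lets me use jumps within the shared range, while disagreement means reporting both and calling the asymmetry protocol dependent. I'll book time for both assays before drafting the claim.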